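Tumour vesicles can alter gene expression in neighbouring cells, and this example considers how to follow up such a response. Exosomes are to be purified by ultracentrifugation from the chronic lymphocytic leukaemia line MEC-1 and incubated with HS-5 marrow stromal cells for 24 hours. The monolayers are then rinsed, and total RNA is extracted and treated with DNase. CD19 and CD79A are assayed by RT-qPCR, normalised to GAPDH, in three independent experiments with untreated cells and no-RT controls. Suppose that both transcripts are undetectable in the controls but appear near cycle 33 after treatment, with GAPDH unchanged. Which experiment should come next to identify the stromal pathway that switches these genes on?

Exosomes and the other vesicles that pellet with them carry RNA from their parent cell, including messenger RNA and fragments long enough to amplify. MEC-1 is a B-cell line, and CD19 and CD79A are characteristic B-cell transcripts. Over 24 hours, stromal cells bind and internalise vesicles, which rinsing will not remove. A total RNA extract therefore contains both stromal RNA and whatever the vesicles brought in.

The controls cannot separate these sources. DNase and the no-RT reactions exclude DNA, untreated cells show only that HS-5 normally lacks the transcripts, and GAPDH is dominated by the abundant stromal RNA. A signal near cycle 33 represents roughly tens of copies per reaction, which cargo could easily supply. Both genes also depend on B-lineage transcription factors such as PAX5, making their activation in stroma within a day improbable.

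The likeliest explanation is thus delivery of MEC-1 RNA, and there is as yet no evidence of a stromal pathway to identify. An inhibitor screen could even mislead, because any drug that reduced vesicle uptake would appear to block induction.

The next experiment should establish where the transcripts were made. Assay CD19 and CD79A directly in the dose of exosomes added to a well, and compare that amount with the amount recovered from the cells. Alongside this, run a time course with and without actinomycin D over the first several hours, confirming the block with a short-lived stromal transcript such as MYC. Delivered RNA should be present in the input, appear early and persist despite the drug. To cover the full 24 hours, label new RNA with 4-thiouridine and assay the labelled fraction.

Pathway work is justified only if CD19 and CD79A turn up among the newly made transcripts. Otherwise, the finding should be reported as vesicle-associated RNA carried over to the stromal cells.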